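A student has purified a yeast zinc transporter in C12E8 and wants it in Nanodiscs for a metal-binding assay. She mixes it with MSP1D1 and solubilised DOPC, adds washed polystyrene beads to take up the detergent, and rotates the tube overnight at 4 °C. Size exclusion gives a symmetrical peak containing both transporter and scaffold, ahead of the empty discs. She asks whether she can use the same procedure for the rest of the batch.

She can. Cold assembly is a concern when methyl-β-cyclodextrin removes the detergent. Even a fluid lipid such as DOPC then forms fewer, less uniform discs, probably because lipid exchange lags behind rapid detergent capture, and a brief incubation at 30 °C is preferred. Here, beads withdraw the detergent gradually over hours, so that concern gives no reason to warm the sample. She should keep her proportions, rotate overnight at 4 °C, remove the beads, and collect the size-exclusion fractions that contain both transporter and scaffold.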